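**Losses during preparation**

Inspecting deer hides is intended to reveal which parasitic worms live beneath the skin. Yet skinning divides the evidence. Nodules of one Onchocerca species come away with the hide, while those of another mostly remain on the carcass. A hide survey can miss the second species entirely.

Fusing small lipid vesicles inside droplets in oil is intended to make larger ones of the same composition. Some lipids, however, are recovered much less well than others, possibly because they enter the oil, and the product has a different ratio. In each case, handling chooses which members of a mixture reach the observer.

**Worked case**

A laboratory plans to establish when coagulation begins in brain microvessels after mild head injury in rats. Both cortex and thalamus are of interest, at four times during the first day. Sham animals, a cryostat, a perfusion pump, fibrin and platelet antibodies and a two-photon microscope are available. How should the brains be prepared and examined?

The decisive choice is whether to discard part of the specimen, here its blood. Such separations bias a count whenever some targets travel with the discarded part. A perfused brain, like a hide, carries what adheres to it. Unattached coagula could be lost like the poorly retained lipids, so that stable deposition is mistaken for onset.

This probably happens in mouse cerebral malaria, where moving, transient coagula are visible in life days before perfused sections are clearly positive. Head injury may differ, but onset should be sought without heparin or perfusion until that is checked.

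Image fluorescent fibrinogen in living cortex for 15–45 minutes. The thalamus lies too deep, so pilot immersion fixation: promptly halve unperfused brains and place them in cold 4% paraformaldehyde for about 24 hours. Count discrete aggregates confirmed by fibrin-specific or platelet staining, setting thresholds from unperfused shams with the same delay to fixation. Run perfused groups alongside. An early excess confined to unperfused brains would suggest washout, and the two dates should be reported separately.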